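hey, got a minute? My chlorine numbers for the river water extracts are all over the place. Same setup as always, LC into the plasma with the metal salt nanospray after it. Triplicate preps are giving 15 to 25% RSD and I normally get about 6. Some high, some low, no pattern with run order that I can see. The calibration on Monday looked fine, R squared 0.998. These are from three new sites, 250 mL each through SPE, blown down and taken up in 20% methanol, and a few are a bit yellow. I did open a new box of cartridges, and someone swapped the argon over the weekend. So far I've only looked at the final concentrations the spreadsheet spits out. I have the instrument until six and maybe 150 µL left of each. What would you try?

I'd open the raw traces before injecting anything. My first suspect is matrix from the new sites disturbing the reagent ions, which adds scatter if your spreadsheet divides by them. Spend twenty minutes comparing raw chlorine areas, reagent ion traces and integration for your worst triplicate against Monday's standards. If the raw areas agree and the final numbers don't, it's the normalization or a spreadsheet error, and you may only need to reprocess. Dips under your peaks suggest matrix, while jumpy traces everywhere suggest the spray.

Next, inject a mid-level standard three times, then one yellow extract three times. Use low-volume inserts and keep at least half of each extract in reserve.

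If only the extract scatters, matrix or particles are likely. Spin it down, dilute 20 µL fivefold in 20% methanol, and run it with and without a spike that roughly doubles the peak. If precision improves and recovery is near 100%, run the rest diluted, provided the peaks stay quantifiable. If recovery is still off, use standard addition.

If both repeat well, the variation is between preps, and reinjecting won't rescue them. Suspect the new cartridges, blowdown losses or incomplete redissolving. Compare three spiked waters and a blank on each cartridge lot, if you have old ones left. Keep the beds wet, load at 5 to 10 mL/min, stop short of dryness, and dissolve in methanol before adding water. Adding a chlorinated surrogate before SPE will track losses.

If the standard scatters too, clean or replace the nanospray emitter, check for bubbles, then check argon pressure and leaks. The argon is low on my list because Monday's calibration came after the swap, although a good R squared says little about repeatability.

If nothing is clear by four, cap and refrigerate the extracts and spend the remaining time on standards and blanks. You can book more instrument time more easily than you can replace those samples.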